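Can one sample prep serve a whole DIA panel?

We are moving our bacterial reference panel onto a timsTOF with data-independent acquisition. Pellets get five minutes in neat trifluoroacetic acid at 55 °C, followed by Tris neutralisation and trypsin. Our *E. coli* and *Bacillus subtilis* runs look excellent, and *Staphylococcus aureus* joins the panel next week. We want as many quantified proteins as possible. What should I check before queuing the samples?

Most people would plate the lysate and run a protein assay. Both can look perfect while this acid treatment delivers only about a third of the *S. aureus* peptides that bead-beating would. Killing and bulk yield do not tell you which proteins reached the digest, and DIA cannot measure what is missing from it. Success with *Bacillus* is no guarantee either, although both are Gram-positive.

Let peptide identifications decide. Divide one *S. aureus* culture into six pellets of about 2 OD units. Give three your usual treatment. Heat the others in 500 µL of 2% SDS for 10 minutes at 95 °C, then beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, resting 90 seconds between cycles. Spin, clean the supernatant on magnetic SP3 beads and digest.

Inject equal peptide amounts with identical settings, and search with match-between-runs off so that good samples cannot prop up poor ones. Compare fully cleaved peptides, protein coverage and replicate precision. Keep the acid only if depth is comparable. Evidence across strains is thin, so your gap may differ.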